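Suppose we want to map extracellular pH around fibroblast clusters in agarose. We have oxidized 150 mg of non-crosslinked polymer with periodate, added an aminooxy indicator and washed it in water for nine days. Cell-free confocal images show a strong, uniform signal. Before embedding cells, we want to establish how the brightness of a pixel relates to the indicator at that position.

At fixed pH, brightness is Ipre = B + F, where B comes from bound dye and F from free dye. Only chain ends react, so B is small. Water removes free dye slowly, so F can rival B after many days. A wash measures only what escaped and cannot determine F.

Now bleach a small spot, leaving a fraction q of its fluorescence. Then I₀ = q(B + F). Free dye exchanges with its surroundings while bound dye stays put, so the intensity approaches I∞ = qB + F. Subtraction gives

(I∞ − I₀)/(Ipre − I₀) = (1 − q)F/[(1 − q)(B + F)] = F/(B + F).

Fluorescence recovery after photobleaching therefore measures the mobile share, which a faithful map requires to be negligible.

To achieve that, dismantle the network by dissolving it wholly in 20 mL DMSO. Precipitate with acetone, soak the solid in 200 mL acetone overnight, rinse, dry and recast. Observe several 10 µm spots for 500 seconds, and one for 1–2 hours, since stopping early underestimates I∞. Repeat the purification unless recovery is undetectable.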